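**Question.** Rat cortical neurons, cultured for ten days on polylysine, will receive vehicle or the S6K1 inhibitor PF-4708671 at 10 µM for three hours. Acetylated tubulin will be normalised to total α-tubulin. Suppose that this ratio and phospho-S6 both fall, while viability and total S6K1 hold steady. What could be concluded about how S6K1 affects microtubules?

**Model answer.** Cell death is the obvious concern, but viability is unchanged. The weaker link is that a single perturbation is taken as selective, with no test of the functions it should preserve. Any collateral loss then gets attributed to the target. Thus a dispensable bacterial gene can seem essential, possibly because deleting it also lowers expression of vital neighbours.

Here catalysis could seem essential because another S6K1 function is lost with it. Steady abundance doesn't exclude this. PF-4708671 inhibits S6K1 while increasing its Thr389 phosphorylation, whereas stress decreases both activity and phosphorylation. The drug lowers acetylation in prostate cancer cells, possibly because the dephosphorylated protein supports it, and neurons might behave similarly.

We could say that the drug reduces acetylation, but neither that catalysis is required nor that stress would do likewise. Next, measure phospho-Thr389, treat S6K1-depleted neurons to look for off-target effects, and compare rescue by wild-type, kinase-dead and Thr389 variants.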